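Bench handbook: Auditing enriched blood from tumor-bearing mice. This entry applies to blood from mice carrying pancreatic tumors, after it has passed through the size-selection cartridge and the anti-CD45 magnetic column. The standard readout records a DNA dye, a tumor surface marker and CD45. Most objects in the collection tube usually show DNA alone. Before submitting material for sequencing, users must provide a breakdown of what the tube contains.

Bare nuclei can survive size selection, evade depletion and dominate the background, yet surface antibodies cannot identify them.

1. Add fluorescent concanavalin A, because it labels nuclear envelopes.
2. Set its threshold using isolated nuclei and whole cells, since surfaces bind it too.
3. Co-stain for CD45, TER-119 and CD41 to distinguish leukocytes, erythroblasts and megakaryocytes.
4. Record DNA-positive, lectin-positive objects lacking tumor and lineage markers as bare nuclei, so they are not mistaken for erythroblasts.
5. Confirm absent cytoplasm in brightfield, because the supporting evidence is limited and comes from human blood.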